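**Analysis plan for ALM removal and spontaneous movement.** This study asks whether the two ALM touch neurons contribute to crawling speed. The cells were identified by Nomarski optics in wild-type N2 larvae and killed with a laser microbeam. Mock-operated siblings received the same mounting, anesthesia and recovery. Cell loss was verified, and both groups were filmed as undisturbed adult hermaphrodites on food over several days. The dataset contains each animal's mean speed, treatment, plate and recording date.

Mock-operated siblings will serve as the reference. Sibling controls can conceal an effect when both groups carry a construct, such as touch-neuron miniSOG, that impairs crawling before activation. That problem is reported inconsistently and is checked by comparing dark carriers with noncarriers. These animals carry no transgene, so no such comparison is needed.

We will estimate ablated minus mock-operated speed with a 95% confidence interval, accounting for plate and day. A tight interval around zero will indicate that ALM removal has little effect under these conditions.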